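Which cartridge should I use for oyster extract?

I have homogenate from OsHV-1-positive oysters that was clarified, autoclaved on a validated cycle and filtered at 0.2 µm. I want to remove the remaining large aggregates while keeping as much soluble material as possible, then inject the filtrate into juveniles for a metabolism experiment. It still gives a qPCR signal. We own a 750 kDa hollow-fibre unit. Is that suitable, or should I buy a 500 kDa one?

Best answer: People normally pick the cutoff by size, which can fail with live OsHV-1 because a few percent may cross 750 kDa and still make a lethal injection. That requires infectious virus in the feed, however, and yours has been through a validated autoclave cycle. DNA fragments can remain detectable by qPCR afterwards.

Go ahead with your 750 kDa unit. Use clean equipment, flush it as directed, collect the permeate and include your usual seawater-injected group. A tighter membrane would probably just cost you some of the soluble material you want.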